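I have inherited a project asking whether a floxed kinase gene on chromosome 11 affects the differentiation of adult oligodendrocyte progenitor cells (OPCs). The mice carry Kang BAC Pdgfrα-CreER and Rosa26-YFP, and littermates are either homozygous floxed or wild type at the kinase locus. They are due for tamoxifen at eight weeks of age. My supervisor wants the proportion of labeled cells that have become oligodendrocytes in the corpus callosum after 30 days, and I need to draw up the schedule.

Can I trust the label to identify the lineage? That depends on the driver and reporter together. The combination that would worry me is Kang with Tau-mGFP, which can give GFP so widespread that single cells cannot be identified. That would call for tracing with the weaker Rivers Pdgfrα-CreERT2 line. These animals carry Rosa26-YFP, however, and with that reporter Kang is specific and labels about nine in ten OPCs. I will use the mice as bred.

1. I will confirm genotypes, balance the sexes and give both groups our standard tamoxifen course. The usual vehicle-treated and Cre-negative animals will show uninduced recombination and staining background.

2. I will perfuse one set at day 7 and stain for YFP and PDGFRα. The fraction of OPCs carrying YFP should be similar between genotypes, so that I am following comparable starting populations.

3. I will check loss of the kinase separately, because recombination at the reporter does not prove deletion at another locus.

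4. At day 30, I will collect the remaining brains and stain matched callosal sections for YFP, PDGFRα and CC1. Labeled cells with PDGFRα count as OPCs, and those with CC1 but no PDGFRα count as new oligodendrocytes. YFP fills the cell body, which is all I need for these counts.

5. Working blind to genotype, I will divide the number of YFP-positive oligodendrocytes by the total number of YFP-positive cells in each mouse. I will also record densities, since a proportion can shift when either population changes.

6. I will compare genotypes with the mouse as the unit of analysis and report the difference with its confidence interval.

No additional driver or breeding is needed, so I can book the tamoxifen dosing for the planned date.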